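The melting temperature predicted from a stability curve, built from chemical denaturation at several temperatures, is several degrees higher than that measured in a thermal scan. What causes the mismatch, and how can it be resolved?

The likeliest cause is an underestimated ΔCp. Chemical melts usually lie well below Tm, so slightly too little curvature makes the extrapolated curve cross zero too high. If thermal unfolding is reversible, refit with the measured Tm included as a point where ΔG is zero. If the fit remains good and ΔCp is near 12 to 14 cal/mol/K per residue, there is no real conflict. Confirm with two more melts 10 to 15°C below Tm.

Check the cold end too, since apparent ΔG can level off there instead of falling, which biases ΔCp low. Refit without the coldest points, keeping at least five temperatures. If they lie consistently above the new curve, beyond replicate and extrapolation error, exclude them and report the cutoff.

Next is irreversible unfolding, since aggregation pulls the apparent Tm down. The quickest test is to cool and rescan, then vary the scan rate and protein concentration. Poor recovery, or a lower Tm with slower heating or more protein, implicates the scan. Use less protein and minimise time spent hot.

The conditions may also differ. Tris drops nearly 0.03 pH units per degree of warming, so use phosphate or acetate throughout. Guanidine screens charges and can bias the extrapolated ΔG, which you can check by repeating one melt in urea.

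If the gap persists, run thermal scans in several low denaturant concentrations, which often restores reversibility, and fit them globally with the isothermal data. Compare CD with fluorescence too, because transitions that do not coincide suggest an intermediate and call for a three-state model.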